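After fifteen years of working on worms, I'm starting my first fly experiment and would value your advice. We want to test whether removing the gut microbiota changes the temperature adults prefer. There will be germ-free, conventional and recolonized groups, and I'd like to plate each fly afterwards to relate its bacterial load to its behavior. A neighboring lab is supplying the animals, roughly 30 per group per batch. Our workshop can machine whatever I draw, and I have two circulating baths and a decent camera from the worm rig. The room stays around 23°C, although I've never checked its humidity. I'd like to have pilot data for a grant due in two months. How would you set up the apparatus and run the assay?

I'd build an aluminum plate with one bath at each end and ten single-fly lanes, so every fly keeps its identity for plating.

Make it about 30 cm long and 1 cm thick, insulated underneath, with lanes 8 mm wide and 3 mm high. A clear lid with plugged loading holes, coated with Rain-X to discourage ceiling walking, keeps flies near the metal. Aim for 18 to 32°C, calibrated with a fine thermocouple under the closed lid. Expect controls to choose around 24 to 26°C.

Buy a hygrometer now. At 23°C, an 18°C surface fogs at about 73% humidity and traps flies, so dehumidify if the room exceeds 60%.

For the assay, I'd do the following:

- Use one sex, aged 3 to 7 days, reared at 25°C on the same autoclaved food and a 12:12 light cycle.
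- Load straight from food with a filtered aspirator, using a separate sterile tip per group. Avoid CO2 and chilling that day, since both alter behavior.
- Film in darkness under infrared light, if your camera detects it, or otherwise under dim, even light. Score the temperature where each fly sits three minutes after loading. Lone flies settle quickly, so you shouldn't need tracking or the 30 minutes customary for groups.
- Mix all groups in every run and rotate lanes, because preference rises through the day. Ninety flies means nine short runs, so aim for the same two-hour afternoon window for each batch, adding a second day if handling is slow.
- Clean with 70% ethanol between runs and dry fully.
- Rinse each fly in 70% ethanol and then sterile PBS, homogenize in 200 µl, and plate dilutions on MRS at 30°C for two to three days. Include germ-free flies to check sterility.

Spend three weeks building and testing with spare flies, including a run without a gradient to reveal position bias. Settling time may differ in your lanes or without microbiota, so compare readings at 3, 10 and 20 minutes in about a dozen flies per group, and lengthen the trial if they drift enough to matter. Book three independent batches now, with several vials per group, and include batch and vial in the analysis. Relate log bacterial load to preference within each colonized group, since pooling with germ-free zeros can manufacture a correlation.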